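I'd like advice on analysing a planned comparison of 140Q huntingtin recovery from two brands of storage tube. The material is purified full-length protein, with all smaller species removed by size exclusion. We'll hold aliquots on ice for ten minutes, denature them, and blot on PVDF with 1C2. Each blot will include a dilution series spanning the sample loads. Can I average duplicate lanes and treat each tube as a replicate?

Saturation is the usual concern in densitometry, but your dilution series will show the usable range.

You are also letting one detection method stand for the amount of protein present. That can mislead when the target comes in forms that are retained or recognised unequally. In knock-in brain lysate, scarce exon 1-sized huntingtin can be missed by 1C2 or lost on PVDF. Laboratories differ on this, so anyone measuring that fragment should check with mEM48, nitrocellulose and a repeat-matched control.

That failure needs a short fragment, however, and your purification has removed them. Samples and standards contain the same full-length molecule, so their signals are comparable.

Keep 1C2 and PVDF. Convert each full-length band to an amount using the standards on its own blot, average the duplicate lanes, and compare brands with each tube counted once.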